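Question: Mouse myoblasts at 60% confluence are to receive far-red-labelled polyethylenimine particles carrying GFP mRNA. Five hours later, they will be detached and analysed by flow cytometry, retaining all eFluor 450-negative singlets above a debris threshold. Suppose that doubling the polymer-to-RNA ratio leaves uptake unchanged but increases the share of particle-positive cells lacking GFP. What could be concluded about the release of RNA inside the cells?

Model answer: The variable being changed may alter cell health as well as delivery, and only one marker separates the two. Wherever that marker misses injury, a general loss of function can be mistaken for a defect in one step. Extra polymer might hold RNA too tightly, but it might instead damage more cells, making release appear worse than it is. The result cannot distinguish these explanations.

Lipid nanoparticles illustrate the danger. In HeLa cells, they can quickly create a damaged, low-forward-scatter group with near-normal uptake and almost no expression. Only about half may register with eFluor 450, though essentially all register with propidium iodide and Annexin V. Whether polymer-treated myoblasts do likewise must be checked.

At both ratios, back-gate the particle-positive, GFP-negative cells onto scatter beside untreated controls. Stain unfixed aliquots with propidium iodide (5 µg/mL) and Annexin V in calcium-containing buffer, and acquire without washing. If the additional non-expressers are low-scatter and stained, report damage. Impaired release or delay remains a candidate if the difference persists among unstained cells with normal scatter.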